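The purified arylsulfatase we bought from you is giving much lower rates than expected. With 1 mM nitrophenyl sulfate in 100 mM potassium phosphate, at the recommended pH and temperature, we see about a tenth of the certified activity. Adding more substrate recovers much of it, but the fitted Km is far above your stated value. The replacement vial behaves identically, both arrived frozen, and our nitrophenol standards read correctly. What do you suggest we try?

The most likely cause is your phosphate buffer. Phosphate competitively inhibits arylsulfatases, which fits both the high Km and the recovery with extra substrate. With two vials behaving identically and your standards reading correctly, the enzyme is probably fine.

We suggest the following:

1. Switch to the buffer on the certificate of analysis. If none is listed, use 100 mM sodium acetate for an assay near pH 5, or 50 mM Tris-HCl for pH 7 to 9. Keep phosphate, sulfate and sulfite out of all solutions, including the enzyme diluent.

2. Compare the new buffer with and without 10 mM phosphate, alongside your current buffer, at 1 mM substrate and the same pH. A higher rate that drops when phosphate is added confirms the cause.

3. If you have already diluted the stock in phosphate, use an untouched aliquot or desalt it, since carryover can still inhibit.

4. Repeat the Km measurement from about 0.2 to 5 times our stated value. For an acidic assay, stop with NaOH before reading at 405 nm.

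When comparing with the certified activity, match the certificate's substrate and concentration, since 1 mM may not be saturating and some sulfatases are certified with nitrocatechol sulfate. If activity remains low under those conditions, please send us the lot number and raw readings so we can investigate.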